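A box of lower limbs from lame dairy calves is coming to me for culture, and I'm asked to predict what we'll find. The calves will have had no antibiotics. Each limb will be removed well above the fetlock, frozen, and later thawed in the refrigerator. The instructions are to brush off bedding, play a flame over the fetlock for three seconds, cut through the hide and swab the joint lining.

The obvious objection is that removing the limb could expose the joint, but the cut is well above it and leaves the capsule closed.

The weaker point is that my way in leads through a thick, inhabited layer which is heated only in passing. The outermost parts of such a layer take the heat and can spare what lies below. An instrument then delivers those survivors to the very place being tested.

In thawed piglets, flame alone leaves mixed flora in most joint swabs, probably because of hair and folds, and the lower leg is especially troublesome. Calf hide has a heavier coat, so I suspect that I'd see many mixed plates too, though I can't borrow a rate from pigs. I might blame a skin organism for the lameness or overlook a pathogen beneath it.

I'll propose 70% alcohol on the cleaned hide ahead of the flame. It must evaporate completely, and the bottle and wipes must be out of the way, before I heat the site for 2–4 seconds. Even in piglets the benefit is only thinly supported and substantial contamination remains, so I'll request a normal-looking opposite limb from each calf and swab that first. Assigning the early calves alternately to each preparation should show whether alcohol lowers the share of mixed cultures, and the controls should indicate how much background growth to expect.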